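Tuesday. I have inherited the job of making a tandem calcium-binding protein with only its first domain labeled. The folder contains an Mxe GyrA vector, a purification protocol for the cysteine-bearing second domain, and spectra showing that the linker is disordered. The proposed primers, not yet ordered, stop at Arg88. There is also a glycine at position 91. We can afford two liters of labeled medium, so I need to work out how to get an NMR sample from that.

Arg88 presumably came from a cleavage table, but I need the fusion to last until harvest. In warm cultures, Arg, Lys and Gln junctions can shed almost half their fragment as useless hydrolyzed protein. Gly should shed under a tenth and still thiolyze adequately. I'll make Gly91 my lead and keep Arg88 as the fallback.

This doesn't work out in every lab, so I'll first induce unlabeled cultures for six hours at 25 °C. From a gel without thiols, I'll take mass-corrected band intensities and compute intein over intein plus fusion. If that is high, I can relocate the junction or try 18 °C, comparing intact fusion per liter because expression will fall.

After thiol-free chitin binding, I'll use 200 mM MESNA in well-buffered HEPES, pH 7.4, for at least 12 hours on the bench. I want to see +124 Da and little fusion left on the beads.

Then I'll verify the partner's free cysteine, ligate near 1 mM if solubility allows, and test calcium binding. The isotope order waits until those succeed.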